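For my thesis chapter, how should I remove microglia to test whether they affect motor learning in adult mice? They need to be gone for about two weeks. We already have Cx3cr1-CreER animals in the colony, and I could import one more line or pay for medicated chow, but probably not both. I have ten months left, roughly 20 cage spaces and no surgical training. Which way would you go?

I'd buy the chow. Use the CSF1R inhibitor PLX5622 at 1,200 ppm in AIN-76A, with the same base diet for controls. It typically removes around 90% of microglia within one to two weeks and keeps them depleted while feeding continues, with no surgery or breeding.

Feed for two weeks before training and throughout testing. Start with about 12 to 15 wild-type mice per group, balanced for sex and spread over at least four cages per diet, and account for cage in the analysis. Two staggered cohorts will fit your space. Order now, since delivery can take weeks, and check depletion by Iba1 staining in three mice per diet first. Track weight, open-field activity and initial performance so you can distinguish poor learning from poor movement.

The main caveat is that PLX5622 also affects border-associated and some peripheral macrophages, so word your conclusions accordingly. PLX3397 is a reasonable substitute if cost or supply is a problem, though it is less selective.

Crossing your Cx3cr1-CreER mice to Rosa26-iDTR spares short-lived peripheral cells if you wait a month after tamoxifen. However, importing and breeding could consume half your time, microglia rebound within about a week or two, and the killing causes inflammation that can itself impair movement. I'd reserve that for a follow-up needing brief depletion.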